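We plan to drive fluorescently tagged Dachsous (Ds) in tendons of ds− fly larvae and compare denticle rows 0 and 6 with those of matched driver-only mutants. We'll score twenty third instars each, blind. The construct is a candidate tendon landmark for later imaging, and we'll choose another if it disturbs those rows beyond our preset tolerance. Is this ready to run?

**Best answer:** Testing a construct against its absence bundles its specific action with everything else that comes with it. Plant breeders face this when shaking in solvent-containing medium, possibly through stress, doubles some shoots' chromosomes and the drug under test takes the credit.

Your rows, two cells from the tendons, can likewise shift even when Ds has no Fat partner to signal through. Someone measuring signalling range could overestimate it that way.

But that error requires assigning the shift to a mechanism, and your decision assigns none. A landmark that moves those denticles is unsuitable however it moves them. You need the total disturbance, which is exactly what your two groups measure. Go ahead, and compare each row's difference and its confidence interval with your tolerance.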